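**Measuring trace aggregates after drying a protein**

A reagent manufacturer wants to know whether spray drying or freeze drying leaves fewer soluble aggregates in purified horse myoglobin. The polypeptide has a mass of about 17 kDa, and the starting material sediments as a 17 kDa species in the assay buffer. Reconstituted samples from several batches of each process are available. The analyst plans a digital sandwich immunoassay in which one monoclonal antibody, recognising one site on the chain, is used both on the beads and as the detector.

Before using one antibody twice, ask how many copies of its epitope the undamaged protein presents. A native dimer or tetramer can complete the sandwich without aggregating, and may call for a detector specific to the unfolded state. Here the mass in solution equals the mass of the chain. The myoglobin is monomeric, capture occupies its only site, and the analyst's design is appropriate.

Couple one portion of the antibody to beads and biotinylate another. Incubate the beads with sample, detector and streptavidin-enzyme conjugate in turn, washing after each. Use deliberately aggregated myoglobin to verify that the epitope remains available, and adjust reagent concentrations for signal-to-blank ratio and dynamic range. Freshly fractionated monomer serves as the negative control and should read close to buffer.

Bring all batches to the same total protein concentration and assay several dilutions, since monomer competes for capture sites even though it gives no signal. Compare the processes within the range where response follows dilution, treating batches as the replicates. The result is a relative measure of aggregation, because particles of different sizes are not detected equally.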